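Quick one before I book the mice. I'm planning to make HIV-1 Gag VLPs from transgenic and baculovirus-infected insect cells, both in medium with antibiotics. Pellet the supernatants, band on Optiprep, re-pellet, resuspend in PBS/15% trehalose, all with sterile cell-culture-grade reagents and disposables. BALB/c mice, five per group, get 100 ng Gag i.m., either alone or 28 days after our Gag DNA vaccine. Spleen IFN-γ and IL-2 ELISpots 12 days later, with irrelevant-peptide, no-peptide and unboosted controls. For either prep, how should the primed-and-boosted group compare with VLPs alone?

Let's start with what each group's T cells have seen. With VLPs alone, we're asking 100 ng of non-replicating Gag to prime rare naive cells in one shot. After the DNA vaccine, we have an expanded memory pool that responds to much less antigen, and day 12 is a reasonable time to catch it.

Could endotoxin distort that? We'd need enough to act as an adjuvant, and sterile doesn't strictly mean endotoxin-free. But insect cells make none, and clean cultures with cell-culture-grade reagents and disposables offer little source. Any trace would also reach both groups given the same prep, so it's very unlikely to erase the priming advantage.

We should also expect baculovirus to co-purify from the infected cultures. It could boost that prep's responses appreciably, which matters if we rank the two preps, but within a prep both groups receive it.

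So for either prep, we expect clearly more Gag-specific IFN-γ and IL-2 spots in the primed-and-boosted mice, with VLPs alone giving weak or near-background responses. The unboosted DNA control will tell us how much the VLPs actually added, which may be modest for the transgenic prep. Go ahead and book the mice.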